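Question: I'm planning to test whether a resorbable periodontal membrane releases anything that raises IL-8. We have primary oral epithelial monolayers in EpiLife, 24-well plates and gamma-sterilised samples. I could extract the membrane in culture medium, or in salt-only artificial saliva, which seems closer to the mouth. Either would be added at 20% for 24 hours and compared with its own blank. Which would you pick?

Best answer: Ask what each blank means to the cells. One is more of what they already live in, and the other changes their surroundings. When a control causes some of the change you're looking for, matching it gets mistaken for doing nothing. Gene-silencing screens have this trouble: the non-targeting RNA can reduce reporter expression, possibly by accidentally matching a host gene, so candidates that reduce it just as much are scored as having no effect on it.

Your saliva blank could mislead in that way. A modest response to the membrane, on top of a large response to the fluid, might be written off as noise.

For your cells and medium, salt-only saliva at 5–20% can push IL-8 up with dose, to around 15 times baseline, although viability looks fine. Treat that size as a warning, since it is thinly documented. The reason isn't known, so don't count on adjusting calcium or osmolality.

I'd extract in medium, with membrane-free medium incubated alongside as the blank. If you later need saliva because it may extract different substances, first run it alone at 1, 2.5, 5, 10 and 20% against medium, and use only a level inside a tolerance chosen in advance. If that leaves too little extract, try full-thickness oral tissue, which has no consistent IL-8 response to saliva, and measure its blanks too.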